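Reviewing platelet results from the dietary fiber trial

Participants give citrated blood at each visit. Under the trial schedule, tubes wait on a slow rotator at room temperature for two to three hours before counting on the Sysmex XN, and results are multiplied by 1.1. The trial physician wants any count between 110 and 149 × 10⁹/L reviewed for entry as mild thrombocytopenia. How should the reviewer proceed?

1. Check the tube's handling first. Three hours of rotation clumps platelets in citrate and removes about 30% of the count, so a true 190 can read near 135. The factor of 1.1 covers only dilution.
2. Report each low result with its anticoagulant and time on the rotator, so that the physician knows it may be false.
3. Request fresh blood and count it promptly. Do not scale up the old result, because the loss differs greatly between samples.
4. Use EDTA for the repeat unless it clumps that participant's platelets or the protocol forbids it. EDTA counts are barely affected by mixing.
5. If citrate is required, count immediately and multiply by 1.1. Even unmixed citrate loses about 15% in three hours.
6. Keep future tubes upright and still, inverting only at collection and before counting. Where EDTA is excluded and a wait of up to three hours is unavoidable, use still magnesium sulfate with fluorescence counting, which loses almost nothing.

Enter thrombocytopenia only when the fresh sample confirms it.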